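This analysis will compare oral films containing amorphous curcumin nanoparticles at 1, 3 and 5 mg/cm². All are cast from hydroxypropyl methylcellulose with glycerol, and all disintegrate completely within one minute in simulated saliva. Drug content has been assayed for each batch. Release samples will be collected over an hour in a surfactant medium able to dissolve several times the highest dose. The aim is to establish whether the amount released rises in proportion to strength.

Higher loading can reduce released mass when amorphous nanoparticles remain for hours inside a swollen gel, where dissolved drug is thought to accumulate and precipitate. These films disperse within a minute at every strength. Their particles dissolve in the bulk medium, with no lasting gel to confine the drug, so the standard proportionality analysis will be used.

1. Undissolved particles will be removed from each sample before assay. Dilutions will be scaled to strength, with standards covering complete release.

2. Cumulative mass will be calculated as current concentration × vessel volume, plus the mass withdrawn in earlier samples.

3. Each curve will be expressed as mass per area and as a percentage of assayed content, with means and standard deviations across replicate films.

4. The logarithm of mass released at 30 minutes will be regressed on the logarithm of assayed content. The slope will be reported with its confidence interval, and a narrow interval around one will support proportionality.

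The existing matrix will be used for all three strengths.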